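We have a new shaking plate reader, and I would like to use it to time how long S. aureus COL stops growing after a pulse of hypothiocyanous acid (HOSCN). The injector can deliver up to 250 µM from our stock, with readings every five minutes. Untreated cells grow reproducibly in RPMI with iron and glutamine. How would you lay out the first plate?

Put your main dose series in LB. Despite broth's reputation for quenching oxidants, COL typically pauses there for one to two hours at about 135–250 µM HOSCN, while 250 µM scarcely affects growth in supplemented RPMI.

Inject 0, 95, 135, 175, and 250 µM at matched volumes and cell densities, using three independent cultures, and read for four hours. Include RPMI wells at 0 and 250 µM from the same fresh batch. If neither medium shows inhibition, check the stock. These doses rest on limited evidence, so let your wells determine the final choice.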